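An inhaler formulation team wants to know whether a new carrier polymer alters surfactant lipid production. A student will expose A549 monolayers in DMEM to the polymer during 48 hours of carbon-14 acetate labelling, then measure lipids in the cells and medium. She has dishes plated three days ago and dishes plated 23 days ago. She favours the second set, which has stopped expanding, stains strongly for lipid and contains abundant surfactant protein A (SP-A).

Question 1: Which dishes should she use, and when?

She should take the younger set, add polymer or vehicle with 0.5 µCi/mL label in serum-free medium on day 5, and collect on day 7, near maximal secretion per unit protein. By day 25, even controls make almost no phosphatidylglycerol, so a polymer that blocks its synthesis could seem harmless.

Question 2: Why are the older set's features poor grounds for choosing it?

They coincide with falling respiration and extensive cell death. The stain may reflect stored sterol esters, and SP-A can rebound while lipid secretion stays weak. Even a larger phosphatidylcholine percentage can conceal lower total incorporation.

Question 3: How should she quantify and verify the effect?

For each dish, secretion equals (lipid counts per millilitre × medium volume) ÷ cell protein. She should separate cellular lipids by thin-layer chromatography and compare band counts per unit protein. Annexin V and propidium iodide on unlabelled duplicates will reveal cell death. Because day 7 is only an approximate optimum, she can check it against days 4 and 10 in another plating.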